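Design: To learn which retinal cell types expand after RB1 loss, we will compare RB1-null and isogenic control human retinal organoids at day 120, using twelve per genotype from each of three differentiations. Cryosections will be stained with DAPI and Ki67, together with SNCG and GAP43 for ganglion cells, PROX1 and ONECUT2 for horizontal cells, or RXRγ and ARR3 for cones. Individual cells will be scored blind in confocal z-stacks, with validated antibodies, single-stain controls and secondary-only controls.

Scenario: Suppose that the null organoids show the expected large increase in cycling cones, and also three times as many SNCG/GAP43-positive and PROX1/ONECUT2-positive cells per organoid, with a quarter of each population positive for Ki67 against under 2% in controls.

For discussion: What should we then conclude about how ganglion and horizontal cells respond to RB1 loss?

Our markers identify ganglion and horizontal cells in normal retina, but the null organoids contain a large, abnormal population of cycling cones, and we cannot assume that those keep a normal expression pattern. GAP43 accompanies neurite growth in many immature neurons, and SNCG can be switched on in tumour cells. ONECUT2 is also expressed in the progenitors that make both cones and horizontal cells, while PROX1 appears in some progenitors and other interneurons. Cone precursors that lose their differentiated state, or progenitors that stall, could plausibly carry either pair.

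The technical explanations are less worrying. Confocal stacks should stop us assigning a cone's Ki67 nucleus to its neighbour, and our staining controls cover bleed-through and secondary background. Blind scoring and three differentiations make observer bias or one odd batch unlikely. But antibody validation only tells us that the protein is there, and requiring two markers helps little if both come on in the same altered state.

Because the cone markers are in a separate panel, we would never see whether the same cells carry them. With cones greatly expanded, a small fraction expressing these proteins could triple a sparse population and supply its Ki67 signal too. That one change could explain both results. Real proliferation remains possible, as does better survival or greater production from progenitors, and Ki67 alone does not show that a cell completes division.

Simply adding RXRγ to the other panels would not settle it, since ganglion cells can express it normally. ARR3 is more specific but may be weak in immature cones. CRX should mark the photoreceptor lineage more dependably here.

We should conclude that RB1 loss increases the number and cycling of cells bearing ganglion and horizontal markers, while leaving the response of true ganglion and horizontal cells unresolved. We are confident of that limit, and suspect that altered cones contribute. Before claiming more, we should stain spare sections for each pair together with CRX and Ki67. If the cycling excess is CRX positive, we would favour a photoreceptor origin, and if it is negative, a response outside the cones becomes much more credible.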